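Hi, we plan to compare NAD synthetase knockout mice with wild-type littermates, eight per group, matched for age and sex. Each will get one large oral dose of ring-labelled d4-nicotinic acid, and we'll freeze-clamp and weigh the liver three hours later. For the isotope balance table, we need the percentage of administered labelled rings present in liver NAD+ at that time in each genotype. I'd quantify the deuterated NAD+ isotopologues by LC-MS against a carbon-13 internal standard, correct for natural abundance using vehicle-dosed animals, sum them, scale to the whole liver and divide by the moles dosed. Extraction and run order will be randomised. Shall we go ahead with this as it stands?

The quantity I need is moles of labelled ring in liver NAD+ divided by moles given, so my first concern is whether a ring can reach NAD+ and lose its label. The deuterium at position 4 is vulnerable, because redox cycling adds and removes hydride there, converting d4-NAD+ to d3-NAD+. Counting only d4 would underestimate incorporation. But the other three deuteriums remain, and the plan sums the deuterated isotopologues, so each ring still counts once.

Next I consider the knockout, which should accumulate labelled nicotinic acid adenine dinucleotide behind the block. That is only one mass unit heavier than the corresponding NAD+, so their isotope envelopes can overlap. However, the acid and amide separate under ordinary chromatography for NAD metabolites, so this calls for nothing beyond normal peak assignment. The carbon-13 standard corrects for ion suppression and, added at extraction as usual, for recovery. Vehicle animals supply the natural-abundance correction.

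A large dose may saturate the pathway, and much of it may be excreted or end up in other tissues, NADH or NADP. Some label might also reach knockout NAD+ by way of microbial conversion to nicotinamide. Those would matter if I were inferring synthetase flux or total recovery, but the table entry asks only what fraction of the dose is in liver NAD+ at three hours, whatever the route. Freeze-clamping limits degradation and redox shifts after sampling, while weighing each liver accounts for any genotype difference in organ size. Matched littermates and randomised processing cover the obvious sources of group bias.

I see no remaining risk likely to distort the stated percentage materially, so I would go ahead as it stands.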